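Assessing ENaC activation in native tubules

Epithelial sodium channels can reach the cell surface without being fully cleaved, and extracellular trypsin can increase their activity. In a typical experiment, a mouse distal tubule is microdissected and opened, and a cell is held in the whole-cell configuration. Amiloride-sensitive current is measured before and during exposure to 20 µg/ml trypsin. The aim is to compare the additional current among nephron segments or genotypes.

Two processes make timing decisive. The stimulated current generally crests within 3–5 minutes and then decays, so waiting for a steady level sacrifices signal. In the late connecting tubule and early collecting duct, current also grows spontaneously, so an uncorrected ratio exaggerates the enzyme's contribution.

Both are handled by putting all cells on one schedule. Remove and restore 4 µM amiloride every two minutes, with complete washout, and take the blocker-sensitive difference as ΔI. Protect trypsin-free baths with 2 µg/ml soybean trypsin inhibitor. Collect two baseline cycles, introduce trypsin in both solutions at time zero, and continue beyond five minutes. Give separate cells of each segment and genotype a mock exchange. With times in minutes:

R = ΔI(+3)/ΔI(−1)

Corrected effect = R(treated cell) − mean R(matching mock cells).

Keep segments separate, and present absolute currents with superimposed time courses. This schedule reflects one laboratory's experience and has not been compared directly with plateau readings. Verify the peak in preliminary recordings, and apply any adjustment to every group in advance.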